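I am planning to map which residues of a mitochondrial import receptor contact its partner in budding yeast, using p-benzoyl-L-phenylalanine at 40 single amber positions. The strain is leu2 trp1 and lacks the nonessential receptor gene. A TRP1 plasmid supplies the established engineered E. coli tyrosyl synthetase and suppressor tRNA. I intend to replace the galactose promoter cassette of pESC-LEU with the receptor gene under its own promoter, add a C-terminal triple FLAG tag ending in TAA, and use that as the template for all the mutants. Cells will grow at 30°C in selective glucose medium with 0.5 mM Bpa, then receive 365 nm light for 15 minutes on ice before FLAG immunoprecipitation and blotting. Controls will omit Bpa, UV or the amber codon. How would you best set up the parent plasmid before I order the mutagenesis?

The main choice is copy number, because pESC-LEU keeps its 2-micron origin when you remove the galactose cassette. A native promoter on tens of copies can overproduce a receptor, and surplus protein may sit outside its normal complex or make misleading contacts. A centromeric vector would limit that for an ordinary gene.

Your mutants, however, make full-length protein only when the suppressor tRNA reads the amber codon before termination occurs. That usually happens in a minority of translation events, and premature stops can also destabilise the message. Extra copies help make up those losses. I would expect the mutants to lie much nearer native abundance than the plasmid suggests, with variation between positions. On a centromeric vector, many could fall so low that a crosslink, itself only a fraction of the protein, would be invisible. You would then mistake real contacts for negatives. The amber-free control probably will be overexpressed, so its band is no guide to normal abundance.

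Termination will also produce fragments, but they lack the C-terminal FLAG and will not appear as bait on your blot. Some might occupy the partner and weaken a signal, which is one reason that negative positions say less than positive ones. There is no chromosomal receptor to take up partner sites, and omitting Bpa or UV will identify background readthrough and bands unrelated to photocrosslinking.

Keeping the multicopy backbone does bring one problem that came to light only through experiment, and the evidence for it is still limited. Beside LEU2, and often missing from the map, lies a leucine tRNA gene that can markedly impair Bpa incorporation. How it interferes has not been established, and the size of the loss is poorly defined. Since your mutants already depend on inefficient suppression, a further loss could hide real contacts throughout the panel.

I would keep the 2-micron origin and inactivate that gene before inserting anything. It begins 463 nucleotides upstream of the LEU2 start codon. After confirming that HpaI and SfoI cut nowhere else, excise the segment between their sites and religate the blunt backbone. Sequence across the join and make sure that the plasmid still supports growth without leucine. Comparing one amber mutant on the old and new backbones would tell you how much you had gained.

Then add the native promoter, receptor and triple FLAG ending in TAA, with a terminator downstream. Making the deletion now takes one cloning step, whereas making it after mutagenesis would mean rebuilding forty plasmids.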